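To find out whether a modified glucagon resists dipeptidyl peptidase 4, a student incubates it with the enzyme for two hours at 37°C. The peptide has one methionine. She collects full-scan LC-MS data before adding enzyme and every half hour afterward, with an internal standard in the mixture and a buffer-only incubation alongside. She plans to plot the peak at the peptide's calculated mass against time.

1. What could her plot mistake for proteolysis?

It would count oxidation as cutting. Nearly half the peptide can become oxidized in two hours while remaining full length.

2. What should she plot instead?

She should also extract ions 15.999/z higher per added oxygen, where z is charge. She then adds oxidized and unmodified areas, divides by the internal standard area, and plots this as a percentage of time zero.

3. Could subtracting the buffer-only loss do the same job?

No. The enzyme preparation may influence oxidation, so every digest aliquot needs its own measurement.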